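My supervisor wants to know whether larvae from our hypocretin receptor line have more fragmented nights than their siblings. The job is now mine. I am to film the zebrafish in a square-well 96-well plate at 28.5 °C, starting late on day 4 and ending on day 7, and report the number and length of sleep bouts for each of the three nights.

These numbers come from software that detects movement between frames and calls any motionless stretch of at least a minute a sleep bout. Anything that rouses a fish or makes it sluggish therefore enters my results. In an uncovered well, the medium gets saltier as it evaporates, and restoring the level each day brings both a sudden dilution and a disturbance.

So I will keep the plate under optical qPCR film for all three nights. Suffocation sounds likely, but practice at this age and well size has revealed no evident harm. I need rim-full wells, dry rims, and firm pressure around each one, followed by thresholds verified through the film under day and night lighting. A bubble could corrupt the movement trace and hence the bout count. I will load surplus fish and reject every well showing one at the start or finish, along with any that leak.

Fish kept this way reportedly stay vigorous longer, possibly because salinity holds steady, though the evidence is informal. I will look for strong control rhythms on day 7, and test against refilled siblings if in doubt.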